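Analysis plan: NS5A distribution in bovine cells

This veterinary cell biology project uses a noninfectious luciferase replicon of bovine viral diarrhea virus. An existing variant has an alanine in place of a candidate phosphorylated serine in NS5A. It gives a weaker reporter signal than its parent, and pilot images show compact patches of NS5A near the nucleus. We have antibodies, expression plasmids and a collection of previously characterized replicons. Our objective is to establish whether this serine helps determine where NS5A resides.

Weak replication could itself produce compact staining, so the primary comparison will be with equally impaired replicons. Plasmid expression cannot replace this comparison, because localization can differ between expressing and replicating cells.

1. We will select two control mutants with similar replication defects arising in a functionally separate region. Neighboring substitutions are less useful because they may share a mechanism.

2. We will verify the match at the imaging time. Relative replication equals luciferase at that time divided by luciferase at four hours, all divided by the same ratio for wild type. Immunoblots must also show similarly reduced viral protein. Controls that fail either check will be replaced.

3. We will image wild type, the variant, its phosphomimetic counterpart, both controls and a polymerase-dead background control together, provisionally 72 hours after electroporation. NS3 and double-stranded RNA costains will show whether other components move.

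4. In randomly selected positive cells, we will measure each punctum's shortest distance to the nuclear outline and separately count puncta. Per-cell summaries will be compared across independent experiments.

5. If the controls resemble wild type and the variant differs, we will conclude that reduced replication alone does not explain that readout. A shared change will leave specificity unproven. Redistribution will carry more weight than lower counts.

6. To check for confluence effects, we will electroporate distinguishably tagged wild-type and variant replicons separately and seed the cells on one coverslip, after confirming that the tags leave replication unchanged.

7. Plasmid expression will provide supporting evidence, with either outcome checked against the replicons. A persisting defect does not require replication, whereas a normal pattern means only that no difference was detected in that system.

This approach comes from hepatitis C work, where laboratories report mixed results, so we will pilot the timing and controls in bovine cells. We will not claim that mislocalization causes the replication defect.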